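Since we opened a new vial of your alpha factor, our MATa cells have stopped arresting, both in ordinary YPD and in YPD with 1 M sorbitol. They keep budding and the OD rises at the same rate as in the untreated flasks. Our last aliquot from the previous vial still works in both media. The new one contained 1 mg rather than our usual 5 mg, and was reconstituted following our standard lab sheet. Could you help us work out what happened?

Most likely the new stock is five times too dilute. If your sheet gives a fixed volume intended for 5 mg, the 1 mg vial would come out at one fifth of the labeled concentration. Since the old aliquot works, your cells and media are fine.

Divide 1 mg by the volume actually added. For example, 1 mL gives 1 mg/mL (about 0.6 mM) rather than 5 mg/mL. Then treat a log-phase culture with the new stock at one, five and ten times your usual volume, alongside the old stock and a solvent control. Typical final doses are 5 to 10 µg/mL for BAR1 strains and 50 to 100 ng/mL for bar1 mutants. After two hours, look for at least 90% unbudded or shmooing cells. Judge by microscopy, because OD keeps rising during arrest.

- If five times the volume works, relabel the stock and rewrite the sheet to specify a concentration.
- If it takes more, or the volume had already been adjusted, peptide may have stayed on the cap or wall. Spin the original vial, rinse it with a little solvent and test the rinse.
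- If nothing works, the peptide may be degraded or faulty. Send us the lot number, solvent, volume and storage details so we can look into a replacement.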